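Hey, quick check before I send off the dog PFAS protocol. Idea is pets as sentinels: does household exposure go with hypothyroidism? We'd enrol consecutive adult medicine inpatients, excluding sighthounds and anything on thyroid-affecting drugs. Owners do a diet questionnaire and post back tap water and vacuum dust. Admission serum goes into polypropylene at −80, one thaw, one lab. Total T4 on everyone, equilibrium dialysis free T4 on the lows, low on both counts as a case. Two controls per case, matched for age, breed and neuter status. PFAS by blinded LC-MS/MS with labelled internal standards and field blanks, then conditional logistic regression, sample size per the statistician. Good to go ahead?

On the exposure side, the obvious worries are contamination, storage losses and matrix effects, and your polypropylene, single thaw, field blanks and labelled standards cover those well. Naturally low T4 in sighthounds and suppression by drugs are handled by the exclusions.

The harder question is what makes an inpatient a case. Illness itself lowers total T4 in dogs with normal thyroids. Dialysis free T4 resists this better, but it also falls in severe illness, so requiring both to be low tends to select the sickest animals. How often illness alone lowers both is unsettled, as results differ considerably between laboratories. True hypothyroidism is uncommon and mostly managed in outpatients, so dogs with non-thyroidal illness could easily outnumber your real cases. Matching on age, breed and neuter status would not balance severity.

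That might merely dilute an association if illness had no bearing on serum PFAS. However, these compounds circulate largely bound to albumin. Gut or kidney protein loss, liver failure and inflammation can lower albumin and PFAS along with thyroid hormones, while reduced renal clearance may raise PFAS. Cases and controls from identically exposed homes could therefore differ in either direction, however accurate the chemistry. Water and dust escape that distortion, but would still be tested against the wrong diagnosis. Adjusting for albumin would not repair the diagnosis either.

I would hold the protocol for two changes, as I am fairly sure it risks measuring the effects of being ill. First, treat admission results as a screen and confirm cases several weeks after recovery, before thyroxine where clinically safe, by persistently low free T4 with raised TSH. Roughly a quarter to a third of hypothyroid dogs have normal TSH, so those would remain unclassified, and your statistician should expect far fewer cases. Second, measure PFAS in serum from that recovery visit, sampling controls at the same interval.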